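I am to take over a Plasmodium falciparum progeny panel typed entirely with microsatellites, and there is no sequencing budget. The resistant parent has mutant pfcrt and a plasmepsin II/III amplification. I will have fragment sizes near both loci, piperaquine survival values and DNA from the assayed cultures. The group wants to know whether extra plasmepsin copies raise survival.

A microsatellite tells me which parent supplied the flanks, but progeny can inherit those flanks without that parent's plasmepsin count. Linkage alone could therefore miss a real dosage effect. Without reads, I need quantitative PCR on every phenotyped clone. I will subtract a single-copy reference gene's Ct from the plasmepsin II Ct, then subtract the same difference for a one-copy control line to get ΔΔCt. With both reactions near full efficiency, copies equal 2^(−ΔΔCt). I will then regress survival on copies within each pfcrt genotype and report both slopes with confidence intervals.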